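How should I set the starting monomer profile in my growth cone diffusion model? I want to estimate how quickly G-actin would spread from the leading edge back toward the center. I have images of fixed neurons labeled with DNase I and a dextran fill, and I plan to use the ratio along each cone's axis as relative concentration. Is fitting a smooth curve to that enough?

Check the profile first, since your flux depends on its slope. It includes probe bound to pointed ends and mitochondria, and central mitochondria probably make it too shallow, though that is not established across cell types.

Permeabilize live sister neurons for 3–5 minutes in isotonic stabilizing buffer containing 1% Triton, phalloidin, and taxol. Wash, fix, and stain as before. At each position, compute f = mean extracted DNase I/mean unextracted DNase I, using identical exposures. Run your model with both the original ratio and ratio × (1 − f). That correction is unvalidated and assumes extraction removes all monomer while sparing other sites.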